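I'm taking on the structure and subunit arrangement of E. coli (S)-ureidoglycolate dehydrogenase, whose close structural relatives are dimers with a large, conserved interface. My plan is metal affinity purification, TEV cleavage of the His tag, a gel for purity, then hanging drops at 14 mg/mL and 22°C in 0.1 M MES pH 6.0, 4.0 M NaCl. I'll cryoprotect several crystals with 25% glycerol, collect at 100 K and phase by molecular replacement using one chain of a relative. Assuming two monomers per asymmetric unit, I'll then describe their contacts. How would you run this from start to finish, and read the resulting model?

Reading an assembly from a crystal relies on the real interface surviving crystallization and standing out from packing contacts. Could 4 M NaCl and concentrated protein manufacture a dimer? They can promote contacts, but these typically bury only hundreds of square ångströms per chain. Recreating the relatives' large, conserved interface by accident is very unlikely, and searching with one chain avoids imposing it.

I also wonder whether the two chains in the asymmetric unit will be the biological partners. Each could instead pair with a symmetry mate, which I can settle by generating the neighbours.

I'd therefore proceed as planned: purify, cleave, remove tag and protease by reverse affinity, check the gel and set drops. I'd add the 25% glycerol while maintaining the salt concentration, cool promptly and collect from the best crystal. After checking the space group and solvent content, I'd search for two copies, splitting the model into domains if necessary, then rebuild and refine against R-free. Finally, I'd measure buried area with PISA, map conservation and superpose the pair on the relatives.

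I expect a homodimer with the family's interface, probably burying well over a thousand square ångströms per chain as a rough estimate. I'd report that as the biological assembly, reserving SEC-MALS for an unexpectedly small or unfamiliar interface.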